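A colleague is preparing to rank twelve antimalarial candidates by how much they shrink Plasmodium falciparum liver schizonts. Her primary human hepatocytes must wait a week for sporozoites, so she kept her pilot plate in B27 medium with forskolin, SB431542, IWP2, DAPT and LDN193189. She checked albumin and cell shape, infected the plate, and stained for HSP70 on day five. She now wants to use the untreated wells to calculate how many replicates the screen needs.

She chose the medium as most people would, by how well it preserves hepatocytes, but differentiation does not predict parasite growth. Expect this cocktail to do no better than B27 alone, and probably to give fewer, smaller schizonts, even though IWP2, SB431542 and DAPT each help separately. Undersized controls leave little room to detect shrinkage, and extra replicates cannot restore that range.

The calculation should wait for another pilot. Using one donor and sporozoite batch, she should compare serum-free Williams' E plus B27, that base with each helpful additive alone, and her cocktail. For a size endpoint, 0.5 µM IWP2 is the leading candidate. Treatment should begin the day after plating, with daily changes that continue after inoculation.

On days five and seven, she should count schizonts and host nuclei and measure about 100 schizonts per well. The evidence against the cocktail comes chiefly from one strain, so she should compare medians over three independent experiments with hers. Unless it beats both the base and the best single additive, she should drop it, then calculate replicates in the winning medium.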